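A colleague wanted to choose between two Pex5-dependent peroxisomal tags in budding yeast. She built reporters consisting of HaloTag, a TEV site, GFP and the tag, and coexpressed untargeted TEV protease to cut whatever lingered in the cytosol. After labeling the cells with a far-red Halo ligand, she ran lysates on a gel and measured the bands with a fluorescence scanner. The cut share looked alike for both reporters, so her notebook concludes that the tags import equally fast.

The gel cannot support that conclusion, because it does not show where cutting happened. Peroxisomes accept folded proteins with their bound partners, so TEV protease probably enters on the reporter and cuts it inside. Matching bands can then conceal a roughly tenfold difference in import before cleavage.

She should image the Halo fragment, which stays cytosolic if cut off before import and is peroxisomal if import came first. With reporter expression fixed, she should vary protease about a hundredfold, include a protease-free control, and wash out free dye before confocal imaging. GFP should always be punctate, as should Halo without protease.

At a shared protease level giving measurable Halo in both compartments, she can outline peroxisomes with GFP and calculate B, the background-corrected ratio of peroxisomal to cytosolic mean Halo brightness. The fraction imported before cutting is approximately f = Bv/(Bv + 1 − v), where v is the peroxisomal share of cell volume, about 0.0085. The higher f identifies the better tag. Since protease entry is inferred, she should confirm the ranking by testing how well each tag sequesters an enzyme.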